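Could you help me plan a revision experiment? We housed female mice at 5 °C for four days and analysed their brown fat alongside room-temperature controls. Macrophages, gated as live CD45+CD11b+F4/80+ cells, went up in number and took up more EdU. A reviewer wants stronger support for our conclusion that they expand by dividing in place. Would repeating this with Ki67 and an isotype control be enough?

Your gate ends at CD11b and F4/80, and monocyte-derived dendritic cells express both. They expand in cold brown fat, where proliferation transcripts appear chiefly in dendritic cells. Ki67 would measure the same mixture again, and an isotype control cannot flag real staining on another cell type.

Spend the animals on a better panel. Pulse with EdU for two hours on day four. After excluding eosinophils and monocytes, take CD64+MerTK+ cells as macrophages. Identify dendritic cells in the remainder by CD11c and MHCII, using CD11b and CD209a for the monocyte-derived subset.

For both housing conditions, count each subset per depot and measure its labelled fraction. Multiply that fraction by the subset's share of your original gate, then divide by the pooled labelled fraction to get its contribution. Back-gate EdU+ events as a check.

Keep your proliferation claim only if macrophage labelling itself rises. Recruitment is the likelier explanation, although it is untraced, and the dendritic cell attribution still lacks flow confirmation. Meanwhile, describe your existing measurements as "F4/80+ myeloid cells".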